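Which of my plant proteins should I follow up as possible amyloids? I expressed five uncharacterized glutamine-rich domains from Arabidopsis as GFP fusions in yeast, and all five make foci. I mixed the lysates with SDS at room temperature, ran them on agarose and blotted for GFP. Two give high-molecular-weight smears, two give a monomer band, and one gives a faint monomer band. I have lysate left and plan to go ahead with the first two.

**Best answer:** Rerun all five with a boiled aliquot beside an unheated one, and count a polymer smear in either lane as evidence of amyloid. Some amyloids enter agarose only after boiling, so your three apparent negatives are still undecided.

Clear the lysates gently (1,600 g, 10 minutes), add sample buffer to 1% SDS and 50 mM DTT, and divide them. Give one half about 7 minutes in boiling water while the other waits on the bench. Use 1.8% agarose with 0.1% SDS, and blot the wells too. Include a soluble control and a heat-sensitive amyloid control, which must collapse when boiled.

Your candidates need not collapse. A smear that vanishes with heat suggests conventional amyloid, while one that remains or first appears suggests heat-resistant amyloid. Monomer alone in both lanes means none was detected under these conditions.

Evidence for entry only after boiling is thin, and nobody knows how common it is. Before committing to any hit, check that its foci stain with thioflavin T and resist hexanediol.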